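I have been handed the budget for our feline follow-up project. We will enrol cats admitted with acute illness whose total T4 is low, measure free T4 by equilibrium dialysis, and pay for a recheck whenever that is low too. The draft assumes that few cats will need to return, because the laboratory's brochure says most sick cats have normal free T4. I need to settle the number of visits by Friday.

That brochure includes cats with normal total T4, so I could badly underbudget. I need this laboratory's figures for sick euthyroid cats with low total T4, on its current kit. In comparable dogs, anywhere from roughly two-fifths to nearly all test normal, with unexplained disagreement between laboratories and large shifts with measurement conditions. That evidence is sparse and may not transfer, so I will pilot our own sera. Low free T4 during illness won't prove hypothyroidism. Rechecks must follow recovery, and I'll check whether the canine two to four weeks after discharge suits cats.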